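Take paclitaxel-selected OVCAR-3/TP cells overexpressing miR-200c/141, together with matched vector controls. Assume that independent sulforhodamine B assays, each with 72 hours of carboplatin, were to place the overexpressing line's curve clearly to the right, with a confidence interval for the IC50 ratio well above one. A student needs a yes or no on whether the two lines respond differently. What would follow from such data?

Begin with what each well contributes. Bound dye tracks cell protein, so the blank-corrected treated signal divided by the same line's untreated signal gives the fraction remaining at a particular dose and time. The IC50 is the dose at which that fraction reaches one half, and the comparison is R = IC50(overexpressing)/IC50(vector).

If two lines respond identically, R must equal one at every exposure time. Finding R near one at a single time cannot establish that. This is why OVCAR-3 cells with miR-200c or miR-141 inhibited need a 120-hour assay: their carboplatin curves look like the control's at 72 hours and separate widely later.

A clear departure from one at any single time, however, is enough to show a difference. The supposed data already provide it, as expected for overexpression in OVCAR-3/TP, and the student asks only whether the responses differ. Longer exposure is unnecessary for that purpose. The student should answer yes, and report R with its confidence interval as a 72-hour result.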